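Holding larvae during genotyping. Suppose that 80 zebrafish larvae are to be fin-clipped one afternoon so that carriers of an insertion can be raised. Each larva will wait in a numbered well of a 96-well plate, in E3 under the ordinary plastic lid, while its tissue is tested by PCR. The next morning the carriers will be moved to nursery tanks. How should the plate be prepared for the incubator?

The ordinary lid is sufficient. Plate closure deserves more thought when larvae are tracked for several days, since those in open wells refilled daily show weaker, shorter-lived activity than those under adhesive film. These larvae, however, leave the plate after one night. They go through no cycle of evaporation and refilling, and their behavior is not being measured, so there is no reason to seal them in. Fill the wells with fresh E3, check that the well numbers match the tissue samples, put the lid on and transfer the carriers in the morning.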